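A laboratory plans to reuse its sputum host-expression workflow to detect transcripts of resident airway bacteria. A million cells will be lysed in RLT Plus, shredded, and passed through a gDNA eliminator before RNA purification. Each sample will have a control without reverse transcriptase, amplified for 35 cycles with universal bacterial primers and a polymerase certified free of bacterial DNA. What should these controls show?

Contaminated enzyme is the familiar worry with universal primers, but the certification addresses that. More important is that some of the material to be removed starts inside a durable container.

An agent that cannot reach its target appears ineffective, however potent it is. An antibiotic can thus fail against bacteria inside tubing implanted under a mouse's skin, probably because tissue plugs the tube, yet work when the tubing is split beforehand.

Here the container is the bacterial wall, which probably survives lysis and keeps DNA from the eliminator. Expect bands in the controls. Signal in the reverse-transcribed samples could therefore come from genes that were never expressed.

Homogenising the human cells is insufficient, so rupture the bacteria before removing DNA. Vortex in RLT Plus for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads, centrifuge at 12,000 × g for 1 minute, and apply the supernatant to the eliminator. This can clear the bands without repeated DNase, which degrades RNA. Because the method is established only for host expression, require a blank control before accepting any bacterial transcript.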